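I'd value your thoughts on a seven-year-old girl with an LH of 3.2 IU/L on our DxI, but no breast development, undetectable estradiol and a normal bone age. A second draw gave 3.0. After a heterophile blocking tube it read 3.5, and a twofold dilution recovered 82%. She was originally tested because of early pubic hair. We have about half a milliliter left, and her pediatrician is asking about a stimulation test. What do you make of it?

My best bet is a falsely raised LH in a girl with premature adrenarche. I'd ask the pediatrician to hold the stimulation test until you have an LH from another manufacturer's platform.

Antibody interference is still likeliest, since blocking tubes miss some heterophiles and may not touch antibodies against goat reagents or the DxI's alkaline phosphatase label. The tubes can also falsely raise LH on this assay, which could hide a fall. The change to 3.5 means little, and 82% on a single dilution is inconclusive. Macro-LH comes next. Very early central puberty is possible, but fits poorly without breast development or bone age advance.

I'd send about 250 µL of untreated serum for LH, plus FSH if volume allows, on a Roche Cobas or a sensitive pediatric assay without that label. Ask about dead volume first. An LH below about 0.3 IU/L would effectively settle it.

If it stays near 3, mix 100 µL of serum with 100 µL of 25% PEG 6000, stand for ten minutes, spin, and measure the supernatant in a low-volume cup, doubling the result. Treat a control serum with similar LH alongside, because PEG also removes some real LH. Recovery far below the control supports macro-LH or an interfering antibody. Freeze the remainder rather than spending it on more blocking.

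If both checks suggest real LH, or she develops breast budding or a growth spurt, she needs endocrine review and possibly stimulation testing, measured on the other platform. The pubic hair still merits DHEAS, testosterone and early morning 17-hydroxyprogesterone if not already done, and that draw could supply extra serum.

Meanwhile, I'd report: "LH inconsistent with clinical findings. Assay interference suspected, confirmation by another method pending."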